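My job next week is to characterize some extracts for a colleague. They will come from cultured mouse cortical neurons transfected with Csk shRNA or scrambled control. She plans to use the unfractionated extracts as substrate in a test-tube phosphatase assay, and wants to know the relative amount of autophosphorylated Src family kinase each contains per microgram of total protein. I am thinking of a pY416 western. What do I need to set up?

Csk knockdown in cortical neurons makes me pause, because it raises the share of pY416 that travels with surface proteins while hardly changing the lysate signal. If she were asking whether the knockdown affects the kinases at all, I would need a surface pull-down alongside its input.

Her question, though, is how much autophosphorylated kinase is in the entire extract. Whole lysate measures exactly that. A pull-down would recover only the portion that stays attached to surface proteins and leave out other kinase that will be in her assay tubes. The ordinary western is the right tool.

1. I'll harvest paired knockdown and scrambled cultures from independent preparations, rinsing with cold PBS and keeping everything on ice.
2. I'll lyse them all in the same buffer, agreed with her beforehand. My aliquots will get phosphatase inhibitors and be denatured promptly. Hers need to stay compatible with her enzyme, so they will be frozen straight away.
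3. I'll measure protein concentration on a small portion saved before adding sample buffer, then load equal amounts. A short dilution series will show whether the bands are within the linear range.
4. I'll transfer all the paired samples to one membrane, record a total-protein stain, block with BSA and probe for pY416.
5. I'll also blot for Csk, so that we know the knockdown extracts really are depleted.
6. I'll subtract background, divide each pY416 signal by its lane's total protein, and express the result relative to the paired control.

Similar values in the two conditions would be unsurprising, and would tell her that the extracts start with similar amounts of substrate. I'll run the whole lysates and send her the values as total pY416 per unit of protein.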